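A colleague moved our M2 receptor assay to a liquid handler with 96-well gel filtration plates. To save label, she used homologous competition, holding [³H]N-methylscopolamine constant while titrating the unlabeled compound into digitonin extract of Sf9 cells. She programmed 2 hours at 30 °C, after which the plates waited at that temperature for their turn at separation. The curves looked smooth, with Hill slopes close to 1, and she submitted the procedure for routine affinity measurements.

The incubation needs changing before this procedure is approved. Automation and isotope dilution leave the receptor's kinetics as they were. With this ligand and extract, binding is highest after roughly 20 minutes and takes until about hour 9 to finish declining, apparently because sites gradually adopt a lower affinity. Her plates are separated on that downward slope, so they read too high by an amount that depends on their place in the queue. Hill slopes near 1 are no evidence of equilibrium.

She should load the plates in the evening, seal them, and start separation about 15 hours later. Binding is stable from 9 to 21 hours, so modest queue delays will no longer matter. That stability also argues against treating the lower overnight signal as progressive denaturation.

To qualify the plate format, she should measure specific binding at total ligand concentrations below, around, and above 10 nM. Several readings in the first hour, followed by readings at 3, 6, 9, 15, and 21 hours, will locate the plateau. The final values should agree with an independent saturation curve.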